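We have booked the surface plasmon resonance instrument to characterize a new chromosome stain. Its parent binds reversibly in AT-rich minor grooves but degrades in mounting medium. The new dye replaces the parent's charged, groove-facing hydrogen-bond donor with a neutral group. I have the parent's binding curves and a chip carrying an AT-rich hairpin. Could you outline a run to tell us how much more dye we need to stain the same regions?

First establish whether the new dye still prefers those regions. The donor you removed may have strengthened AT binding while obstructing binding beside guanine amino groups. Losing both effects can put GC sites ahead. On your present chip, that would look like simple loss of affinity, and adding more dye would then brighten the wrong regions.

Prepare matched hairpins with one candidate site each. Include the original site and single and double GC substitutions in its center and flanks, since one substitution may be tolerated. Keep a blank reference surface.

Titrate both dyes at the same pH, salt concentration and temperature, using freshly dissolved parent. Subtract reference responses, account for DNA loading and fit dissociation constants. Avoid comparing only saturated responses, which conceal affinity differences.

For each dye, calculate Kd(GC)/Kd(AT). A value above one for the parent and below one for the replacement indicates reversal. Evidence for this behavior is narrow, so let these measurements decide. Adjust the staining concentration only if the rankings agree, including at sites the parent avoids.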